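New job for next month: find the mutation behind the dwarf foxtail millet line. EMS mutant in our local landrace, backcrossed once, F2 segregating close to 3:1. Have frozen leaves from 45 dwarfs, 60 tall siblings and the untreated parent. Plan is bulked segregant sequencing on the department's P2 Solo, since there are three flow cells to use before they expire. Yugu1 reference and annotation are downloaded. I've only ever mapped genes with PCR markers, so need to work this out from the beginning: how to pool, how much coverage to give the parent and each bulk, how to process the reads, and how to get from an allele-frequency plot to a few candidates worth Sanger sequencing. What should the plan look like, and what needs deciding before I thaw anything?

Decide first whether to extract individually. I would, so you can genotype recombinants later. Pool equal DNA from 45 dwarfs and, separately, 60 talls. Give each bulk and the parent one flow cell, using ligation libraries and targeting at least 50x per bulk and 30x for the parent.

Basecall with Dorado SUP, map to Yugu1 with minimap2, call with Clair3, and count alleles in both bulks. Remove parental variants, which are mostly landrace differences. This assumes you backcrossed to that parent; otherwise, sequence the other parent too. Check any remaining tight SNP clusters against the parent's reads, since sequence missing from Yugu1 can land on related repeats and create false SNPs despite high mapping quality.

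Plot mutant allele frequencies, looking for dwarfs near 1 and talls near one third. Within that peak, use SnpEff to prioritise damaging G-to-A and C-to-T changes, then Sanger sequence individual dwarfs. If nothing convinces, check structural variants and assemble the parent for genes Yugu1 lacks.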